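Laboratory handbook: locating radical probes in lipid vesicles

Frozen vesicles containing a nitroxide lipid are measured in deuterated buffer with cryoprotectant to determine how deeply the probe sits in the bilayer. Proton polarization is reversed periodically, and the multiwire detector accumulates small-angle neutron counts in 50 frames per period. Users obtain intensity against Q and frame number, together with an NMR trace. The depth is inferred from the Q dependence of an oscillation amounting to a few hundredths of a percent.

1. Minimize beamstop leakage, and never normalize these frames by a beam spot. Detector response can oscillate with the framing, out of step between rows, imitating transmission changes and spreading along wires into low Q.

2. Count vesicle-free buffer to comparable precision with unchanged microwave cycle, trigger, frames, geometry and beamstop, so that it records the same artefact.

3. Scale both datasets alike and subtract their respective cycle means, which removes static scattering only.

4. Subtract the buffer's residual from the vesicles' residual, frame by frame, before fitting depth. The artefact can otherwise rival the signal.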